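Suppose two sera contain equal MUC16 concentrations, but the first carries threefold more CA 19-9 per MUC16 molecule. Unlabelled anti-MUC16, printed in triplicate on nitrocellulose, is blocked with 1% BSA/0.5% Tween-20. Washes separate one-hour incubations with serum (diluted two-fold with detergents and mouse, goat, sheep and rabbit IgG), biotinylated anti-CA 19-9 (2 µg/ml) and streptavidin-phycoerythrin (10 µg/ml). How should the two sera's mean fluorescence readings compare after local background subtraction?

Let's start at the spot. Equal MUC16 concentrations should load the capture antibody about equally, so the first serum presents three times as much CA 19-9 to the detection antibody.

Now imagine our comparison came out wrong despite tight triplicates and clean surroundings. Local subtraction cannot see anything that sticks specifically to the printed antibody, so could the detection reagents do that? An offset equal to the second serum's true signal would shrink threefold to twofold. But ordinary IgG carries neither sialyl Lewis A, the CA 19-9 epitope, nor biotin, and blocking and detergent suppress general sticking. The animal IgGs also absorb serum antibodies that might bridge capture and detection. We would expect a small offset, important only near the detection limit, and a buffer-only array would measure it.

We might also lose proportionality if epitopes are packed too closely for antibodies and bulky phycoerythrin to reach them all. That could trim the ratio on heavily decorated mucin, but should not erase the difference.

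So we expect the first serum to read clearly brighter, roughly threefold or somewhat less, provided the scanner is not saturated. The signal reports CA 19-9 carried on captured MUC16, so equal protein concentrations need not give equal readings.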